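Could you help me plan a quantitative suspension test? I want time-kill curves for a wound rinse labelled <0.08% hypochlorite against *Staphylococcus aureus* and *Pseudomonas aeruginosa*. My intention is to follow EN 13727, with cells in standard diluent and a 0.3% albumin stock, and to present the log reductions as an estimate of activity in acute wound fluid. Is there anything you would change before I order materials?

Yes, change the liquid that carries the bacteria. Your planned load overstates this rinse's killing by about 3–5 log10 relative to acute exudate at the same tenfold dilution. Switching to the standard's albumin and erythrocyte load errs the other way, even though its protein content resembles exudate's. Peptone with low albumin comes much closer on average.

1. Make sterile broth with 15 g casein peptone, 5 g soy peptone and 5 g sodium chloride per litre, at pH 7.2. Trust the weights, since a BCA protein assay misses much of the peptone.
2. Suspend each organism in that broth.
3. Combine one volume with one volume of 3 g/L bovine serum albumin, leaving out erythrocytes, and wait two minutes at room temperature.
4. Add eight volumes of rinse, which brings peptone to 2 g/L and albumin to 0.3 g/L.
5. Neutralize samples after 1, 5 and 15 minutes, and count the survivors.

The agreement isn't established for undiluted exudate or biofilms. Present your curves as an approximation of killing in tenfold diluted acute exudate, and add both peptones to your order.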